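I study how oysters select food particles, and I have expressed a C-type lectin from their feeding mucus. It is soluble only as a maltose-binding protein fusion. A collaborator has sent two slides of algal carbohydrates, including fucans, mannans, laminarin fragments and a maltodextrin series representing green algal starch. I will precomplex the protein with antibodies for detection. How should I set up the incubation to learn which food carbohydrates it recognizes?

Most people would occupy the tag with 10 mM maltose, but that can leave MBP on the maltodextrins and suggest a false taste for algal starch. A competitor weakens single-site affinity by a finite factor, 1 + [competitor]/Kd. Maltose, with a Kd near 1 µM, gives about 10,000, which tighter printed ligands can withstand, probably aided by antibody clustering. Maltotriose, near 0.16 µM, gives about 60,000.

Make your calcium-containing TBS binding buffer with 0.1% BSA and **10 mM maltotriose**. Let the precomplex stand in it for 15 minutes before loading. Afterward, rinse twice with buffer containing 0.01% Tween-20 and once without detergent, keeping **1 mM maltotriose in each rinse**, and spin dry.

These amounts have not been optimized or validated in TBS, so reserve space for MBP alone, matched in molarity and detection, with and without maltotriose. If the longer chains still glow with competitor, strengthen the maltotriose in the rinses or reduce the protein. Accept hits that appear in every replicate and are absent from the blocked control. Leave starch recognition open, since maltotriose might inhibit the lectin too.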